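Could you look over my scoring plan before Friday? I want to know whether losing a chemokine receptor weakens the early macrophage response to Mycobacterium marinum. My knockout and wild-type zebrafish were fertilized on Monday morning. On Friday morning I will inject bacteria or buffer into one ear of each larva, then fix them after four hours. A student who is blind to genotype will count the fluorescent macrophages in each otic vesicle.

Your larvae will be four days old on Friday. By then, macrophages tend to collect around the vesicle and fewer get in, so both genotypes could look unresponsive. Inject on Thursday and your scoring plan works.

If it must be Friday, have your student count the interior and a surrounding band separately, then sum them. The undercount is known only qualitatively, so first plot macrophage density outward from the wall in pilot wild types. End the band where the infected and buffer curves meet. Compare genotypes on mean infected sum minus mean buffer sum.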